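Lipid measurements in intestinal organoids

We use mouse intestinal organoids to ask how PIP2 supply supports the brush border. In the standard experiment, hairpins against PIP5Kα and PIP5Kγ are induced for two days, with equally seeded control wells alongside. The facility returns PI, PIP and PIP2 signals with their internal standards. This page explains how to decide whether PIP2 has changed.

Establish that PI is stable before dividing by it. Double knockdown can reduce PI in living cells, flattening PIP2/PI despite real loss and lifting PIP/PI without accumulation. Whether organoids do this is uncertain.

1. Compare PI over its standard within each experiment, with cell counts or protein, because smaller organoids also yield less. Keep PI normalization, which is more precise, when the confidence interval excludes any shift affecting your interpretation.

2. If PI changes, express each standard-corrected lipid per independent unit of input, since standards address only recovery.

3. Calculate the replicates needed per group as 16 × (CV/d)², where CV is the control coefficient of variation and d is the fractional change sought. This gives roughly 80% power. Replacement normalizers can be too noisy, so label unresolved changes undetermined.

4. Move to 30-minute pan-PIP5K inhibition, which gives PI less time to drift. Titrate in organoids, stay below solubility limits and remeasure PI. Confirm with a second compound, although relatives may share off-target effects.

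5. Blot remaining isoforms once PIP2 is demonstrably maintained, because only then is there compensation to explain.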